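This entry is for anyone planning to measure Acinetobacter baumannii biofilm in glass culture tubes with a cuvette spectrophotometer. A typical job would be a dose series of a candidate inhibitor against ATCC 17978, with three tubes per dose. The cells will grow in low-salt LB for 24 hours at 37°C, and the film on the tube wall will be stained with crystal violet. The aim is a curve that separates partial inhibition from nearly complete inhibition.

1. **Grow the starter in LB for 24 hours at 37°C without shaking.** This choice matters most. A. baumannii deposits much more biofilm on glass in 24 hours from a static starter than from a shaken one. The customary shaken culture gives a weaker control, which crowds the dose curve toward the blank.

2. **Prepare all starters alike.** Fix the medium, vessel, fill volume, age and mixing before sampling. The reason for the effect has not been identified, so none of these should drift between runs.

3. **Make up low-salt LB.** Use 1% tryptone, 0.5% yeast extract and 0.5% NaCl, the medium in which the gain is known.

4. **Dilute the starter directly to OD600 0.05.** Calculate its volume as (0.05 × final volume) / starter OD600. This standardizes the starting density, but it will not make a shaken culture behave like a static one.

5. **Fill all the test tubes from one batch of suspension.** Put 3 mL into each of a set of identical glass tubes, and add the inhibitor with equal solvent throughout. Include solvent-only controls and sterile blanks. A shared inoculum keeps starter differences from being read as dose effects.

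6. **Incubate the tubes upright for 24 hours at 37°C.** A fixed time keeps biofilm age the same across runs.

7. **Empty, dry and stain the tubes.** Cover the whole film with 0.04% crystal violet for 20 minutes, then wash several times with distilled water to remove unbound dye.

8. **Release the dye with 33% acetic acid and read at 600 nm.** Use the same volume in every tube, enough to reach above the stained ring, so that the absorbances are comparable.

9. **Subtract the blank and divide each dose by that run's control.** A control from a different starter condition would distort the whole curve. To add doses later, grow another static starter and run fresh controls with them.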